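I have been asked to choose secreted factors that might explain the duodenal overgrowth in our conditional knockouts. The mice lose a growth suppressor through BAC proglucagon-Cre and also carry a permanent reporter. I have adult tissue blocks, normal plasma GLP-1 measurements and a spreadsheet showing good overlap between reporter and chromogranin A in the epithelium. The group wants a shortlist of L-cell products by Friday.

My shortlist assumes that L cells are responsible. However, this driver also hits hormone-negative villus mesenchyme, where labelling emerges postnatally and deletion can apparently cause overgrowth. That evidence rests on one gene, so I need to check ours. Epithelial chromogranin A counts cannot help.

I will stain knockouts and controls for GLP-1, vimentin and α-smooth muscle actin, scoring lamina propria in its own right. If it is labelled, I will test target expression and recombination in separated stroma and epithelium. Should both express the gene, the shortlist waits until an epithelium-restricted driver reproduces the overgrowth.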